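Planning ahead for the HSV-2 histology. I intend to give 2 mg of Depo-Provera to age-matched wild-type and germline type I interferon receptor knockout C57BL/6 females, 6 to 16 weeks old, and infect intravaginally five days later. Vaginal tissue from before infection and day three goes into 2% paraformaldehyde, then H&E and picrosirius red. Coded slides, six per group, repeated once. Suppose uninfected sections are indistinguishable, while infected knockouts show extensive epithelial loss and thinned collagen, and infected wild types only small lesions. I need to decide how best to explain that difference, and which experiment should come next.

If I explained this wrongly despite clean controls, what would I have missed? One possibility is that lifelong receptor loss built a different tissue or immune system. Normal uninfected sections argue against a structural defect, although they cannot show immune readiness. These mice develop largely normally, and their altered immune tone would have to outweigh losing a major antiviral pathway during the infection itself. I think that is unlikely, and it would not justify making a conditional knockout first.

The larger blind spot is that neither stain measures virus. HSV-2 destroys epithelium directly, and knockouts may well carry more of it by day three. Thinned collagen suggests host proteases or oedema, but either could follow from heavier infection. I would go wrong by claiming that interferon restrains tissue damage independently of viral control, because these slides cannot separate the two.

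My reading is therefore that type I interferon signalling protects the vaginal mucosa during infection, with poorer viral control as the first explanation to test. Next I would repeat the comparison with vaginal wash titres on days one to three, tissue viral load, and adjacent sections stained for HSV antigen, neutrophils and macrophages. Wild types given receptor-blocking or isotype antibody just before infection would fit easily into that run and should confirm the acute requirement. If damage tracks viral burden and antigen, I would attribute it mainly to increased infection. If it is worse at comparable burden and extends beyond infected areas, I would pursue immunopathology with myeloid depletion or metalloproteinase inhibition.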